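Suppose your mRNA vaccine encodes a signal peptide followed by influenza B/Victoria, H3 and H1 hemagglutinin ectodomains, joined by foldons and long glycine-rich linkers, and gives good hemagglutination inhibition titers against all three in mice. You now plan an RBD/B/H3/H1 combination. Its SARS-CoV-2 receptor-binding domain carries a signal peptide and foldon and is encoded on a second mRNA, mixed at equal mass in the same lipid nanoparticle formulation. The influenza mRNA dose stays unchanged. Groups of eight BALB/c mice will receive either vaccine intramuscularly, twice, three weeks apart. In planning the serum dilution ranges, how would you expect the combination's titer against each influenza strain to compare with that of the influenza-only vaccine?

A hemagglutination inhibition titer records the last twofold dilution at which serum still blocks red-cell binding. It mainly reflects antibodies against the hemagglutinin head, so the added component has to change the amount of correctly folded head, or the response to it, substantially before the endpoint moves.

The influenza mRNA dose is unchanged, which removes simple dilution as a cause. Total RNA and lipid double, and competition for translation is possible, but ordinary mouse doses are unlikely to saturate it severely. The extra lipid also adds adjuvant activity, pushing the other way. RBD and hemagglutinin recruit different B cells, and one additional antigen should not greatly restrict T-cell help after two immunizations.

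The more specific concern is the shared foldon. Both proteins will enter the endoplasmic reticulum of the same cells, and equal mass supplies several times more copies of the short RBD message. Foldons do not distinguish their cargo, so mixed trimers could form and leave some hemagglutinin without its usual partners. That would matter considerably for antibodies requiring an intact trimer. However, heads can fold independently, most inhibitory epitopes lie within a single subunit, and a mixed assembly would still carry them. A large loss would require poorer secretion or stability as well, which is possible but does not follow from mixing alone.

Nor is there a strong reason to single out one strain. All three ectodomains are translated as one chain in the same order in both vaccines. Their absolute titers may differ, but each is being compared with itself, and eight mice per group will not reliably resolve shifts much smaller than twofold.

Expect the combination's B/Victoria, H3 and H1 titers each to be comparable to the influenza-only titers, with geometric means within about twofold. Use the same dilution series for both groups, centred on your existing titer for each strain. I am moderately confident, with foldon mixing the main unproven risk.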